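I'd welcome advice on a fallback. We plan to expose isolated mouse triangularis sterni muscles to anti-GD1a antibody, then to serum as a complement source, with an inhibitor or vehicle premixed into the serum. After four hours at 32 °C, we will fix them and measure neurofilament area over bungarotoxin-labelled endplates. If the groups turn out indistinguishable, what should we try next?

Most people would blame drug delivery, but your inhibitor meets complement before either touches the muscle. I would question using a persistent molecule as proof of a working source, since it can remain detectable where that source is missing. In single-cell secretion assays, antibody that strays into another cell's capture particle stays there and makes a non-secretor look active.

For you, the misleading remnant could be neurofilament in a ruined terminal. Six hours after anti-GM1 and complement in mice, it can lie in pieces that still stain. If that happens with your antibody, area would exaggerate survival in vehicle muscles and conceal protection.

Other antibodies can clear the stain, so inspect injured and uninjured pilot muscles at four hours. If you find disconnected pieces, define your criteria and rescore coded z-stacks, taking at least 100 endplates per mouse by bungarotoxin alone. Keep normal, fragmented and absent terminals separate, and compare the percentage with continuous branches, treating fragmentation as injury.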